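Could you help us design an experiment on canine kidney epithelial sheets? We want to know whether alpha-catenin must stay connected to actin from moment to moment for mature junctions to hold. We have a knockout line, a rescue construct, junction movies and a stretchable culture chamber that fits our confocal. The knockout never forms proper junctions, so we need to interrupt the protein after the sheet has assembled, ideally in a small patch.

I would join two halves of alpha-catenin through AsLOV2-Zdk2. It withstands roughly 10 pN for minutes unlit and disengages under gentle illumination. PhoCl inserts may fail to disconnect a loaded protein promptly even at hundreds of times the intensity. Experience with the pair is limited to talin and desmoplakin, so your rescue test is essential.

1. Find an insertion-tolerant site ahead of the actin-binding domain. Build N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment.
2. Use V416L, which is slow to reattach between pulses. Avoid the fast-rebinding I427T.
3. Verify that knockout cells form junctions in darkness with both chains, but with neither alone. Prolonged loads around 20 pN may overwhelm the pair.
4. Record at 514 and 561 nm, because 488 nm triggers release.
5. Scan your patch with recurring 458 nm pulses, beginning at about 3 mW/cm² and four iterations. Treat a light-insensitive C450A/L514K/G528A/L531E/N538E control the same way.
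6. Track both colors, cell areas and junction gaps.

If little happens, pulse more often without disturbing the control, stretch the sheet and consider another split site. Some linkages matter only under applied stress.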